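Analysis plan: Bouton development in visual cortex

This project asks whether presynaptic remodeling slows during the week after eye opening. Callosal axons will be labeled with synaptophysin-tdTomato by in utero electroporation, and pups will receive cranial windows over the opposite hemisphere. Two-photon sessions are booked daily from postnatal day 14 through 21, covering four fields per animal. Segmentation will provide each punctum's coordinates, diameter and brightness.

Daily stacks will yield only density (D = count/volume, with fixed detection settings) and net percentage change, 100 × (D₂ − D₁)/D₁. Individual puncta will be tracked exclusively in movies, acquired at each age at 30-second intervals for up to 30 minutes.

We will not assign identities overnight, even to large puncta. Immature puncta travel, divide and fuse within minutes, creating false gains and losses. Because travel declines with age, this error could imitate slowing turnover. Its magnitude is unknown, so we will report mobility by age and size from our movies.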